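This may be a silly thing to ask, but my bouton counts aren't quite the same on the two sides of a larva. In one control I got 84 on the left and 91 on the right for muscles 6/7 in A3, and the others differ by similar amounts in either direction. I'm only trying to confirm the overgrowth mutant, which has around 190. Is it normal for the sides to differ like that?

Yes, that's completely normal. The two junctions grow separately, so their counts rarely match, and 84 versus 91 is a difference of only about 8%. Both are reasonable numbers for muscles 6/7 in A3, and differences that go in either direction are what you'd expect from ordinary variation plus a few ambiguous boutons. With your mutant at around 190, roughly double the control, this won't affect your conclusion.

Carry on counting as you are, using the same segment and larval stage in both genotypes, ideally blind. About eight to ten larvae per genotype should be plenty. Average the two sides so that each animal contributes one value, and if the mutant larvae are noticeably different in size, report boutons per muscle area as well.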